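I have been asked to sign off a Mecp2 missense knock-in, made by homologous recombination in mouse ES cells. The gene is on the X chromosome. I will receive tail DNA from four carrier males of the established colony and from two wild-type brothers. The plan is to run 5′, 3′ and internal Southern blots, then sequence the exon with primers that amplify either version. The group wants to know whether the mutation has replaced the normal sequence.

When would these checks mislead me? A large tandem duplication can leave a normal copy next to the mutant one, with all the diagnostic fragments at their predicted sizes. In an autosomal heterozygote I would miss it, since the other chromosome gives a normal band and a normal peak in any case. There I would want a homozygote, a cross to a null or a copy count.

But my samples are males, and each has a single X. Any normal Mecp2 sequence in a carrier would have to come from the targeted chromosome, so it would show plainly on the blot or in the trace. They also come from the established colony, which means I am examining the allele people will actually use.

The planned work therefore answers the question, and a dosage assay or extra cross would add nothing to it. I will run the blots and sequencing as written, with the brothers marking the normal band. If the carriers show the predicted fragments, no normal band and only the mutant base, I will sign off the line.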